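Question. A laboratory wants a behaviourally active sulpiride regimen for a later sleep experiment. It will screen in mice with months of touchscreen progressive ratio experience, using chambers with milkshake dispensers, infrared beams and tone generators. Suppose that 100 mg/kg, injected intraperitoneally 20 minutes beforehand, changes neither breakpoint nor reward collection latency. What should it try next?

Model answer. Both readouts are heavily practised responses to cues. Such responses can survive weak dopamine blockade that already suppresses spontaneous behaviour, probably because training reduces their dependence on dopamine. Collecting milkshake is as rehearsed as touching the screen, so the two negative results give little independent reassurance. The laboratory could discard an active regimen and escalate needlessly.

Intact performance does not show that the drug did nothing. First divide each beam's count by session duration and compare with this experiment's vehicle sessions, keeping front and rear separate. Rates may be down by a quarter or more. If they have fallen, treat the regimen as active, although this does not prove action in the brain. If a breakpoint effect is also wanted, pilot a 40-minute delay before raising the dose, since sulpiride enters the brain poorly.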